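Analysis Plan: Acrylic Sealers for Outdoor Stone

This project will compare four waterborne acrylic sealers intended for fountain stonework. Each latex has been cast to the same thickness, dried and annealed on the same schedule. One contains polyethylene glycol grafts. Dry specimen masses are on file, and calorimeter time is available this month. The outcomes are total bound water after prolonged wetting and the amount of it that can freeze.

Every specimen will spend seven days in excess deionized water before it enters a pan. We will not wet dry film in the pan, because prompt scanning, even with cycling, can hide the freezing bound fraction and lose up to half the total, probably through incomplete penetration.

The soak length has not been verified for these sealers, so parallel pieces will be weighed daily. The grafted sealer may not level off, in which case comparisons will be reported as fixed-time results.

Soaked specimens will be hermetically sealed, weighed and taken through heating, cooling and heating at 5 °C/min from −60 to 60 °C. The subsequent cooling run will supply free water, near −20 °C, and freezing bound water, at about −40 to −50 °C. Peak heats will be divided by 334 J/g, a convention that we will note overestimates total bound water. That total will be calculated as (wet mass − dry mass − free water)/dry mass and checked against weight gain. Any sealer lacking the colder signal will be soaked further before a zero is accepted.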